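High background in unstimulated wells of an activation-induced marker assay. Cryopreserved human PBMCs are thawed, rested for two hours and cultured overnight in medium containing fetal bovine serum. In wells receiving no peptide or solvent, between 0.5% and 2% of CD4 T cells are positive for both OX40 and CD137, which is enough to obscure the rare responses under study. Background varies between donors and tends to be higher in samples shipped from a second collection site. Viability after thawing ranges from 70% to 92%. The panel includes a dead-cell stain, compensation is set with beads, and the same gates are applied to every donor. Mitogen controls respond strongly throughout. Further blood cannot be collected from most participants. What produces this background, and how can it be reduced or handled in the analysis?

The likeliest cause is real activation in culture, driven by fetal bovine serum and by cells stressed during shipping and thawing. The site difference suggests that processing delays contribute. Regulatory T cells, which can express both markers without added antigen, and nonspecific staining of dying cells or aggregates are the other main candidates.

Start with the existing files, which costs no cells. Plot background against viability and time to freezing, by site, and backgate the double positives. A tight diagonal, high scatter or intermediate dead-cell staining suggests artefact, calling for stricter singlet and viability gates, a CD14/CD19 dump channel, Fc block and spun antibodies. Check compensation on stained cells too. If the panel allows, look for a CD25-high, CD127-low regulatory phenotype.

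Next, use nonstudy cells, ideally including some shipped from the second site, to compare the current serum with 5% human AB serum and serum-free medium, each after a two-hour or overnight rest. Thaw with DNase, wash after resting, and culture one million live cells per well for 18 to 24 hours. Stain some before culture, since background that appears only afterwards implicates the incubation. My first choice would be a screened AB serum lot with an overnight rest. Choose by how well a modest recall response separates from background, because mitogen says little about sensitivity. If background persists, try CD40L with OX40 or CD69, adding CD40-blocking antibody at 0.5 µg/ml 15 minutes before peptide.

For analysis, subtract each sample's own negative control, preferably duplicate wells with matched solvent. Set gates from that control by one consistent rule, blinded to group. Predefine positivity, for example at least twice background plus a count-based test such as Fisher's exact, and aim for 100,000 CD4 events. Include site and viability as covariates, and repeat the analysis without samples below about 80% viability. Subtraction cannot recover a 0.05% response from a noisy 2% background, so report such samples as unevaluable and save remaining vials until the conditions are settled.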